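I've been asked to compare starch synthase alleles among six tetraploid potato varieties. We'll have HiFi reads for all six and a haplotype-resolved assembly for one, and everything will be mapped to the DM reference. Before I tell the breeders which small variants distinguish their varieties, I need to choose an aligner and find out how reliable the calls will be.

My main concern is where the reads come from. Sequence without a one-to-one match in DM can map into trusted regions and pass for a new allele, despite masking. This troubles potato less than maize, and the assembled variety lets me measure it.

I'll begin with minimap2. Winnowmap2 keeps pace in diploid humans but scores lower small-variant F1 in plants against minimap2-built truth.

For truth, I'll use dipcall with asm20 and retain one-to-one regions. Then I'll simulate HiFi reads from the assembly at about 10-fold and 30-fold, and make a subset of reads with over half their bases drawn from those regions. I'll map both sets genome-wide, run GATK HaplotypeCaller at ploidy four, and score one chromosome with RTG vcfeval, keeping substitutions and indels separate.

If precision recovers in the subset, mismapping is responsible. Tighter masks or a closer reference are then my first things to try, with a fresh benchmark since neither is proven. If it doesn't recover, I'll look into dosage errors, indel artifacts and the truth set itself.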